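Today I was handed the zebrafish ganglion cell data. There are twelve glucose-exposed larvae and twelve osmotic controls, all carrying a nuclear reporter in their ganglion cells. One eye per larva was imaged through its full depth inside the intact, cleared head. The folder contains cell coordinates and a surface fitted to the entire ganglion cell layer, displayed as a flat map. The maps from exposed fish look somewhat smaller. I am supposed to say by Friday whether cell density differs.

Do the smaller maps matter? With dissected mounts I would worry that sparse peripheral tissue had been torn away, inflating density, and I would compare only a disc-aligned region present in all of them. But these eyes were imaged whole inside the head. Nothing was cut off, so each map represents a complete retina.

I will divide each total by the fitted surface's area and compare the groups with Welch's t-test, using one value per larva. I will also show counts and areas, because a smaller eye can pack the same cells more tightly.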